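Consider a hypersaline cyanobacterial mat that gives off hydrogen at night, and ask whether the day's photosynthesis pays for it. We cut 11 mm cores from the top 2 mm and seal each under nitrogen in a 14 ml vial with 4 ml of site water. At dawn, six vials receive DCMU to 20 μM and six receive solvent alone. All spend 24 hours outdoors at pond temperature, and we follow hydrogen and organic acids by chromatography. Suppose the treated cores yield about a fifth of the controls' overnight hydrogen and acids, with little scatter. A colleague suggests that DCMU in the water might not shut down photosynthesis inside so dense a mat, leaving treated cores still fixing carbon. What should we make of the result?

I start with the direction in which my colleague's concern would push the result. If DCMU failed to reach some cyanobacteria, they would keep fixing carbon and ferment it that night, making treated cores look more like controls. Poor penetration could therefore explain some of the remaining fifth, but it could not create the fivefold drop. Nor do I expect much of a penetration problem. A small molecule diffuses through 2 mm of mat in roughly one to a few hours, these slices are exposed on several sides, and 20 μM is well above what photosystem II inhibition normally requires. Some early morning fixation may escape, but probably little after that.

Could DCMU instead be poisoning fermentation directly? That would have to remove most of the fermentative activity to explain the result, which is unlikely for a fairly selective photosystem II inhibitor at this dose. The matching fall in organic acids also argues against an effect confined to hydrogenase or hydrogen consumption. Both products falling together is what I would expect if less glycogen had been stored during the day.

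I would take the result as good evidence that the day's oxygenic photosynthesis supports most of that night's hydrogen production, most likely through fermentation of stored carbohydrate. About four fifths of the yield depends on it under these conditions, and incomplete inhibition would make that an underestimate. The remainder could come from older reserves, anoxygenic photosynthesis or a little escaped fixation, and the conclusion does not require deciding among them.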